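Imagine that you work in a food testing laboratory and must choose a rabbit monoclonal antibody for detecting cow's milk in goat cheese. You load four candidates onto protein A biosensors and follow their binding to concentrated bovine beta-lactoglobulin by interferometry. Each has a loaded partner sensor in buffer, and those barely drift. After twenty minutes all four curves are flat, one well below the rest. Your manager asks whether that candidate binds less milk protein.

You cannot tell yet. A flat line says only that gains equal losses. Certain antibodies come off protein A faster once they hold antigen, and your partner sensor, however steady, has never met antigen. Subtracting it leaves that loss in your answer.

Could a slow leak matter? Well, if the antibody gives five times the signal of its antigen, losing a tenth of the antibody wipes out about half your response.

So load fresh sensors equally. Put one in your highest antigen concentration, one in an unrelated protein and one in buffer, and try the antigen on an unrelated antibody too. Now keep recording far past the plateau, for up to two hours, and look at the raw traces. Does only the matching pair turn downward faster than the buffer sensor? That indicates induced release, even if the lines never cross. In that case, attach your candidates covalently to amine-reactive sensors and rank them there.

We don't know how common this is, and a shared constant region guarantees nothing, so test all four.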